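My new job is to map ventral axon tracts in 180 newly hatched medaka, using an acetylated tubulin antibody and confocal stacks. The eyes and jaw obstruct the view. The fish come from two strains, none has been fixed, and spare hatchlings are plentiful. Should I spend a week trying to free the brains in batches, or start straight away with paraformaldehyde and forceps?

A small manual task is about to be repeated many times. Such tasks come to dominate a project, and whether they can be replaced by a bulk treatment may depend on how the material was first preserved. If medaka take the five minutes estimated for zebrafish, forceps mean fifteen hours, and starting with paraformaldehyde could close off the alternative.

Zebrafish larvae fixed in trichloroacetic acid (TCA) come apart after brief collagenase digestion, releasing whole brains that stain well for acetylated tubulin. The absence of cross-links probably explains it. I can only suspect that medaka will do likewise, but the trial is worth making.

I will fix spares overnight at 4°C in 2% TCA in phosphate-buffered saline (PBS) with 1% Triton X-100. After washing, I will compare 10, 15 and 20 minutes in 1 mg/mL collagenase in PBS, wash again, and swirl gently. Since TCA blurs bright-field anatomy, I will judge by fluorescence. I will commit the main batch only if enough brains emerge intact, with continuous tracts and their ventral structures attached.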